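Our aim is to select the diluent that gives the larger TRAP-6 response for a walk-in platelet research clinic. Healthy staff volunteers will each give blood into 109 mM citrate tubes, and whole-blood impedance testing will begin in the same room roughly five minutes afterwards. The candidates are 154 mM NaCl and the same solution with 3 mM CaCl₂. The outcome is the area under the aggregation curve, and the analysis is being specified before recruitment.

An aggregation curve arises as platelets accumulate on electrodes, and its size reflects both the diluent and how long the blood has stood. Restoring calcium enhances the response of rested citrated blood. At five minutes, however, we expect the calcium response to be nearly a third below its rested value and the saline response to be fully developed. A comparison made only on rested tubes could therefore select the wrong diluent.

Plain saline will be our provisional choice. Since the evidence for this reversal is slight, we will split every donation and run both candidates simultaneously at five and 30 minutes, recording actual delays. Each run will combine 300 µL of blood with 300 µL of warm diluent for three minutes at 37 °C, followed by 20 µL of 1 mM TRAP-6 and six minutes of recording.

We will report the mean paired difference, saline minus calcium, with its 95% confidence interval separately for each time. The five-minute estimate will determine the clinic's diluent. We will neither pool the times nor interpolate between them, as the crossover point is unknown.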